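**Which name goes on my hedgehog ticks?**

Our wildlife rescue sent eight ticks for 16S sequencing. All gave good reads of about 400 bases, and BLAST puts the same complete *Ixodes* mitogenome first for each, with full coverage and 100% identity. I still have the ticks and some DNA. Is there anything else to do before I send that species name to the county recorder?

**Best answer:** Names in public sequence databases are supplied by depositors, and BLAST does not verify them. A complete mitogenome can therefore match perfectly and still give the wrong species. All eight of your identifications currently depend on one label.

Look up the other records with that name. If they are distant from your reads, suspect your top hit.

To check properly, list the ticks plausible on hedgehogs locally, with synonyms, and make sure each has 16S references. A missing species cannot show up to warn you. Download several independent voucher sequences per species, cut them and the mitogenome to your amplicon, align them with your reads, and run a maximum-likelihood tree with bootstraps. The mitogenome should sit among independently identified members of its species. If it does not, leave it out pending verification and compare again. The tree alone will not tell you whether it is an error or an unusual lineage.

Have the ticks keyed and sequence COI too. Submit the name if everything agrees. Otherwise, mark it provisional and save the specimens.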